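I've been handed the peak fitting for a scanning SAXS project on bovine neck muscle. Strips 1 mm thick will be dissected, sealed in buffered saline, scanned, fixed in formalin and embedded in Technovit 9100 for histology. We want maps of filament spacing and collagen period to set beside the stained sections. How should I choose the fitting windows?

The obvious worry is drying during a long scan, but the strips will be sealed in liquid.

What catches my eye is that we want native dimensions from a workflow involving chemical preservation, which can contract or disorder soft structures. With this resin, collagen can lose its peaks despite its strength, while the two muscle peaks move to about 1.4 times native q. Nobody knows why. Ordinary windows would then find neither tissue.

For that to happen, though, the tissue has to meet the resin before it meets the beam. Ours will be scanned first, and nothing done afterwards can change the recorded patterns.

I'll therefore use ordinary native windows. I'll start the muscle peaks at 0.17 and 0.30 nm⁻¹, refine them on summed equatorial sectors, and fit two Gaussians plus background per pixel, taking d = 2π/q. For collagen, I'll fit the fifth and sixth orders of a period near 64–67 nm.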